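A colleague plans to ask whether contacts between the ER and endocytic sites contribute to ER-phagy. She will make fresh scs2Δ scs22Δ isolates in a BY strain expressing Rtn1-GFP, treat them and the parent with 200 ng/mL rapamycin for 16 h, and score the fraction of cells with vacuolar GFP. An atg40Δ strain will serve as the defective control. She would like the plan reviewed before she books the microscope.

The overnight schedule is appropriate. It fails with freshly made end3Δ, where dead cells prevent analysis, and anecdotally with other severe actin-patch defects. Those cases call for a survival check and, if the cells die, acute loss of function with a 3 h readout. Her strain is scs2Δ scs22Δ, a milder contact-site mutant that remains assayable after 16 h in rapamycin. Reduced vacuolar GFP can therefore be read as reduced ER delivery, and an early readout would not measure that delivery. She should book the microscope and proceed as written.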